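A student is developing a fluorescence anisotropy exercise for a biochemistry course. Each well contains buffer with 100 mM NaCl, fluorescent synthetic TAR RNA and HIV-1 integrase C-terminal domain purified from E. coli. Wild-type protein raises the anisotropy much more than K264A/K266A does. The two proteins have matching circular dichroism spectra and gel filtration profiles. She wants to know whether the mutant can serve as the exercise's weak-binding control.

**1. When would this mutant's behaviour be difficult to attribute to RNA, and does that apply here?**

The difficulty arises when a phenotype comes from cells or virions. The integrase residues that bind RNA also bind the host protein INI1/SMARCB1, and K264A/K266A weakens both interactions to a similar degree in the isolated domain. An abnormal core could therefore reflect either loss, even after folding, catalysis and LEDGF checks.

Her wells, however, contain only bacterially produced protein, synthetic RNA and buffer. E. coli has no INI1, and none was added. Lost INI1 binding cannot explain the lower signal, so she needs no INI1 assay and can analyse the experiment in the usual way.

**2. How should she quantify the difference?**

She should first measure both protein concentrations and check for contaminating nucleic acid. Next, she should hold TAR at a concentration well below the expected dissociation constant and titrate each protein in replicate, including RNA-only wells. Salt must be the same throughout, because high salt weakens RNA binding. Once readings are stable, she should check that total fluorescence stays roughly constant and fit:

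r = r_free + (r_bound − r_free) × [P]/(Kd + [P])

Here r is anisotropy and [P] is free protein concentration. If binding appreciably depletes the protein, she should use the quadratic binding equation. If the mutant curve never approaches a plateau, she should report a lower bound for its apparent Kd.

**3. What may she conclude?**

If the mutant's curve is shifted to higher concentrations by clearly more than replicate variation, the substitutions weaken TAR binding under these conditions. The spectra and gel filtration profiles argue against gross misfolding or aggregation. She can use K264A/K266A as the weak-binding control, choosing a protein concentration at which the two curves are well separated.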